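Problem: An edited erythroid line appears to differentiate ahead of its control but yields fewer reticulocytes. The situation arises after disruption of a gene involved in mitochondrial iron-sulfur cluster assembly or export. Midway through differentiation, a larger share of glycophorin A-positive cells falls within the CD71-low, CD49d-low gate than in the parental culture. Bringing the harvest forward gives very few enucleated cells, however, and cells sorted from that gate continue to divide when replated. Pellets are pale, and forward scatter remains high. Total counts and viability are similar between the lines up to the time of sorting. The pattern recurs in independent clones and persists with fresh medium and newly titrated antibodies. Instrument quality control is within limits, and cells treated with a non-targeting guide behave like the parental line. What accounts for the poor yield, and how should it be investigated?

The likeliest explanation is a maturation block with defective heme synthesis, disguised by misleading surface markers. Large, pale, dividing cells are probably early erythroblasts that have fallen into the late gate. Disturbed heme and iron handling may lower CD71 and CD49d together, so neither confirms the other.

Iron-sulfur deficiency can reduce heme through IRP1 repression of ALAS2 translation and destabilization of ferrochelatase. However, IRP activation would ordinarily raise CD71, so its decrease needs a separate explanation.

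1. Stage the cells independently first. Compare cytospins from whole cultures and the same sorted gate in both lines, alongside band 3 staining and EdU incorporation. Open chromatin, low band 3 and continued cycling would confirm immaturity, whereas condensed nuclei would favor a later enucleation defect.
2. Follow absolute counts and each marker's intensity from before induction until several days past the usual harvest. This reveals baseline marker shifts and separates delay from arrest. Comparing surface with total CD71 tests for altered trafficking.
3. Measure heme per cell, ALAS2, ferrochelatase and aconitase activity, and add a Perls stain for ring sideroblasts. Losing both mitochondrial and cytosolic aconitase suggests defective assembly, while mainly cytosolic loss suggests defective export. To control for stage, include parental cells harvested earlier, when they look no more mature than the edited cells.
4. Rescue with guide-resistant cDNA, then compare aminolevulinic acid with hemin, restaging by morphology. Improvement with both implicates ALAS2, while hemin alone suggests a downstream block. Failure of both points toward broader mitochondrial dysfunction.

Until the gate is validated, report morphology and enucleated cells per input cell.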